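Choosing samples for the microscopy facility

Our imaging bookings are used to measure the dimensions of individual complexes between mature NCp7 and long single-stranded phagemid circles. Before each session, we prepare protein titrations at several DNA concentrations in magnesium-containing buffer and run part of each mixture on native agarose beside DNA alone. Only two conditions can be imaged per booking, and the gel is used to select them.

1. Choose conditions giving a distinct band ahead of free DNA. NCp7 shrinks individual circles and speeds their migration, whereas picking the strongest upward shift selects fused aggregates and inflates the measured dimensions.

2. Prepare these afresh near 1 ng/µL DNA and one protein per 8–10 nucleotides, in 100 mM NaCl and 1 mM magnesium. Excess protein, low salt, omitted magnesium and linear DNA all encourage fusion.

3. If the lanes smear, dilute both partners together and rerun before imaging, because absolute concentration matters even at the correct ratio.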